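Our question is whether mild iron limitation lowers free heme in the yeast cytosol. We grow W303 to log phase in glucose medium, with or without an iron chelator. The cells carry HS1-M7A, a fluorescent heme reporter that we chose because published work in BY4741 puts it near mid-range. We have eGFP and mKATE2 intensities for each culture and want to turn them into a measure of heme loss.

Bound heme quenches eGFP and largely spares mKATE2. If a fraction f of the sensor is occupied, their ratio is R = (1 − f)R_empty + fR_full, so f = (R − R_empty)/(R_full − R_empty). Measure R_empty in heme-depleted W303 and R_full in permeabilized, hemin-saturated W303.

Since f cannot fall below zero, starting occupancy caps any detectable decrease. That starting point depends on HAP1. BY4741 has a defective allele, which raises free heme and leaves M7A roughly 20-50% occupied. W303 has functional Hap1 and much less free heme without being deficient, so M7A usually sits below 5%. The tighter-binding HS1, saturated in BY4741, sits near 70%.

For simple binding, f = H/(K + H), where H is free heme and K is the dissociation constant. Halving H would therefore move M7A from 4% to 2%, easily lost in noise, but HS1 from 70% to about 54%.

So repeat the chelator treatment with HS1. The W303 baselines rest on few cultures, so first read both sensors in untreated cells and keep the one whose downward range most clearly exceeds replicate scatter.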